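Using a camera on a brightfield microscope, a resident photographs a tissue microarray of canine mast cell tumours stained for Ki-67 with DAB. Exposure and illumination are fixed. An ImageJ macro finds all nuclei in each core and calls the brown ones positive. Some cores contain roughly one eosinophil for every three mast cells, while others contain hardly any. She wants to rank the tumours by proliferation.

**1. Will the eosinophils lower the scores?**

They will if unstained. Often, however, they stain faintly and nonspecifically. Once they pass as positive more frequently than the slowly cycling tumour cells, percentages rise. Expressing positives per core area retains those false counts.

**2. What should she measure?**

She should divide strong nuclei by tumour area in mm², masking ulceration, adnexa, large vessels and lymphoid aggregates. Using mean central DAB (0 darkest, 255 lightest), she can begin with strong below 70, moderate up to 120 and weak up to 170. Above all, she must adjust these values on her own eosinophil-rich photographs, so that the strong class excludes granulocytes yet retains distinctly labelled tumour nuclei.

**3. How far can she trust the ranking?**

Dark nuclei are probably enriched for tumour cells, but proof requires KIT/Ki-67 double staining. Pale proliferating cells are missed, so she should also keep all class counts and percentages. She should check overlays against manual counts, treat cores with inflammatory cells above 10% of tumour cells as unreliable, and repeat her analysis without them.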